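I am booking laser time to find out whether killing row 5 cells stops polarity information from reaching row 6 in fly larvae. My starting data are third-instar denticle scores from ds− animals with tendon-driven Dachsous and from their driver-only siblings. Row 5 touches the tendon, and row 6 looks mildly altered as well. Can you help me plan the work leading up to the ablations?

Rows two cells from a tendon can depart from baseline even when Dachsous signalling is impossible, so you may have no transmission to interrupt. Before booking, put your driver into ft− larvae, which lack the Dachsous partner Fat, with and without the same transgene. Score all four genotypes blind, using (anterior − posterior)/all denticles. Measure the transgene's effect against each mutant's own baseline, then take the ft− effect away from the ds− effect. Ablate only if rows 5 and 6 both keep a tendonward shift, with confidence intervals across larvae that exclude zero.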